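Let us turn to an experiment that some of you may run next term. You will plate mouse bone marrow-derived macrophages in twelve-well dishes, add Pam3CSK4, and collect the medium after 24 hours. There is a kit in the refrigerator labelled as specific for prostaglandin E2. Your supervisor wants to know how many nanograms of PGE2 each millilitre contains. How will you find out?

Use isotope-dilution liquid chromatography with tandem mass spectrometry, or LC-MS/MS, checked with a known spike, unless your ELISA has passed a comparison with it. In exactly these cultures, a supposedly specific kit can read notably higher than LC-MS/MS. Different laboratories get different results, so you must look for the gap yourselves.

The antibody might also recognise other cyclooxygenase products, or the calibrations might differ because of the standards or the medium. Abolishing the signal with an inhibitor cannot demonstrate specificity, since the related lipids fall along with PGE2.

Here is the procedure. Snap-freeze the supernatants as soon as you collect them. Before extracting the LC-MS/MS portions, add 2.1–2.9 ng of deuterated PGE2-d4 to each 1 mL. Make sure the chromatography separates PGE2 from PGD2, because they have the same mass. Then convert the PGE2/PGE2-d4 ratio to concentration with a standard curve run alongside.

Now comes the part that matters most. The specialist instrument measures the lipids separately, but its accuracy has not been tested against ELISA's on known concentrations in this system. You will therefore test both. Split three or four stimulated supernatants between them. Also collect medium from cells stimulated in the presence of indomethacin, divide it, and spike one portion with verified PGE2 near your sample level. Measure both portions both ways. The spiked reading minus the unspiked reading should equal the concentration you added.

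If either method gets that wrong, recalibrate it with verified PGE2 in matching medium and repeat. Meanwhile, use ELISA only for large rises and falls, and call its values immunoreactive prostaglandin.

When both get the spike right, look at your samples. If they agree, keep the ELISA for that kit, cell type and treatment. If the ELISA is consistently higher, give your supervisor the LC-MS/MS concentration.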